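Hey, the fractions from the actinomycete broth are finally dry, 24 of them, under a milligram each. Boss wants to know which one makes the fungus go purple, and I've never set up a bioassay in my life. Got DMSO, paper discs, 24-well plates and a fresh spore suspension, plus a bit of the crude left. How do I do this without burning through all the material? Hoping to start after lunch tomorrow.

Use the 24-well plates, which need less material than discs. Dissolve each fraction in 50 µL DMSO and freeze what you don't use.

Put 0.5 mL of the agar that gave the purple in each well. Once it sets, add 2 µL of fraction, let it soak in, then add about 10,000 spores in 10 µL. Duplicates use just 8% of each fraction. Across three plates, include DMSO-only, untreated and crude controls, pouring the agar in the morning.

Incubate as usual and photograph the undersides daily for a week. Retest hits in threefold dilutions, and without fungus in case they colour by themselves. Dilute any that stop growth too, since inducers often inhibit at higher doses.

If only the crude works, try 5 µL, then pooled fractions. If the crude fails too, try dosing two-day-old mycelium. Dense growth may mask induction, so also try crude on thin mycelium spreading from a small nutrient plug over nutrient-free agar, checking that DMSO-only controls stay uncoloured.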